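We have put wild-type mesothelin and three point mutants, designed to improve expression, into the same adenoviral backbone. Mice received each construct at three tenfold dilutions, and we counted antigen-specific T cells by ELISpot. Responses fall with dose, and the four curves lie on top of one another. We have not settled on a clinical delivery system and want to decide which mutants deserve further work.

Consider how each point on those curves arises. Suppose N cells are transduced and each makes an amount of antigen A. Write the response as R = f(N × g(A)), where g levels off once a cell has ample antigen.

Dilution mainly lowers N, because a transduced cell still holds at least one strongly expressed genome. If every construct puts A on the plateau, g is equal for all, and the curves coincide at every dose despite real differences in A. This model is a hypothesis with little evidence behind it, but you can check for hidden differences by weakening delivery.

Before discarding anything, therefore, prime and boost intramuscularly with about 1.5 µg of mRNA in lipid nanoparticles, piloted to put wild type above background but below adenovirus. Use n ≈ 16(s/log10 F)² mice per group, where s is the standard deviation of log10 responses and F the worthwhile fold gain. Add donor-paired human dendritic cells if the mutations should act there.

Keep correctly folded, reproducible winners that are no worse in the eventual vector. Drop mutants whose confidence intervals in the sensitive comparisons also exclude F.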